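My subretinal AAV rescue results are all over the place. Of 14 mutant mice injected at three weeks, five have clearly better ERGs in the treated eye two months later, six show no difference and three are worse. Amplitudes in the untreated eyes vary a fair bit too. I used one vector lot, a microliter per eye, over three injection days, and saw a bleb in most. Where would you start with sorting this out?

I'd start with the injections. Your best eyes probably got good coverage, the unchanged ones got little vector under the retina, and the worse ones were damaged. A bleb doesn't rule out reflux, and a microliter is a lot for a three-week-old eye.

The quickest check is fundus imaging and OCT on all 14, looking for persistent detachment, scarring, lens damage and local preservation of the outer nuclear layer. Plot each mouse's treated/untreated ERG ratio against injection day, order and bleb notes. Failures clustered on one day would suggest technique, the needle or that vector aliquot.

ERG noise is the next candidate, given your untreated eyes. Repeat the recordings after overnight dark adaptation, with mice at 37°C, pupils fully dilated and electrodes swapped between eyes. Believe the differences that reproduce, and check whether untreated amplitudes vary by litter or recording day. If your line normally degenerates slowly but a few untreated eyes have almost no outer nuclear layer, genotype for a second mutation such as Pde6b rd1 or rd10, which need separate assays.

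Then stain flatmounts or serial sections for the transgene product and estimate the area transduced. If rescue follows coverage, delivery is your problem. Good expression with thinning or inflammation across the bleb, well away from the needle track, suggests toxicity, so try threefold and tenfold lower doses. Good expression in undamaged retina without rescue would make me treat earlier, around P14. Full-field ERG can miss a small rescued patch, so compare thickness inside and outside it first.

Next time, inject 0.5 to 0.75 µl slowly, after a small corneal puncture to relieve pressure, and wait about 30 seconds before withdrawing. Include 0.001% Pluronic F-68 to limit vector loss on surfaces and a trace of fluorescein to show the bleb. Image immediately and apply exclusion criteria set in advance, such as major bleeding, lens injury or a bleb under about a third of the retina. Allow a quarter more mice for those losses, and add a vehicle-injected group, because surgery alone lowers amplitudes and may be hiding modest rescue in your six unchanged eyes.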